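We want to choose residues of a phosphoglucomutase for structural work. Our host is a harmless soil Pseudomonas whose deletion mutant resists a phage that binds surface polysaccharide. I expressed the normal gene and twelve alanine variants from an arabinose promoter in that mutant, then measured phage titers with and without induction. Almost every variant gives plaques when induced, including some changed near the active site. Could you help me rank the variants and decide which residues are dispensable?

Your ranking needs a baseline showing how a strain with no enzyme behaves on arabinose. The sugar itself may restore infection, which would make dead variants look functional and essential residues look dispensable. Uninduced plates cannot supply that baseline.

Repeat the titrations with the empty-vector mutant and the wild type beside the variants and normal gene, all with and without arabinose. Divide each titer by the wild-type titer on that medium to obtain efficiency of plating.

Look at the empty vector on arabinose before ranking anything. If it stays resistant, the variants' rescue is real. If it is partly sensitive, rank by each variant's gain above it, using the normal gene's gain as the reference. If it matches the normal gene, these plates cannot rank variants, so move them to the native promoter or a non-sugar inducer.

Inducer rescue is documented in few strains, but neither pathway diagrams nor low bulk polysaccharide can exclude it in yours. Because a little receptor may suffice for plaques, confirm enzyme activity before calling any residue dispensable.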